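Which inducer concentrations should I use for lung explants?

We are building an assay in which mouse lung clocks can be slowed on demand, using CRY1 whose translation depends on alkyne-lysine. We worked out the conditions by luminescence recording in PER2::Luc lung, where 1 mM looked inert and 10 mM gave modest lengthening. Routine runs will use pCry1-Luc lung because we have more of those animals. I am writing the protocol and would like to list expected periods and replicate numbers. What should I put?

Measure a fresh dose curve before listing expected periods. Changing mice also changes one of the proteins your treatment acts with: CRY1 binds PER2, which is a luciferase fusion in your development line and native in your routine line.

In suprachiasmatic nucleus tissue, a reasonable first guess for that switch is an extra 0.7–1 h of lengthening across 1–10 mM. That roughly doubles the high-dose response and makes a seemingly inert dose active. Support is limited even there, and the fusion has not been shown to be the cause. For lung, lean toward a larger response, but establish its size yourself.

Start with a pilot containing both genotypes, transduced from the same virus stock, at vehicle, 1, 5 and 10 mM. Compare the changes in period, since untreated explants can agree closely while their sensitivities differ. Above all, do not label 1 mM a negative control. The threshold can move, and scaling up an old zero will never reveal that.

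Next, shrink the pilot's low-dose effect somewhat and enter it in n = 19 × (SD/effect)² + 1. This gives explants per group for two chosen comparisons with vehicle at 80% power. For example, planning values of 0.4 h for SD and 0.5 h for effect call for 14.

Allow for fading rhythms as well. CRY1 represses the Cry1 promoter, which may make this reporter damp faster. Begin with 25% spare explants at the top concentration, or 18 in that example, and adjust to your actual losses. Keep the middle concentration and report all traces that cannot be fitted.

Finally, require the slowing to continue over several cycles, to reverse when the inducer is removed, and to appear in an independent rhythmic readout validated for lung in the same explants. A one-time displacement of peaks could be just a reporting delay. Once those checks pass, put your pCry1-Luc values in the protocol.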